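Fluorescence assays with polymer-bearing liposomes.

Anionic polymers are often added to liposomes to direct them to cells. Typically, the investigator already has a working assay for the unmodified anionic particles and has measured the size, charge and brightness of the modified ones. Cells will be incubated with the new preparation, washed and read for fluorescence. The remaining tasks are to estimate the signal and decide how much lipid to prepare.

Begin by identifying the polymer and its attachment. Physical similarity does not ensure similar signal, because a coating can suppress the binding that bare liposomes already have.

For 100-residue poly(L-glutamate), association relative to bare particles, r, is roughly 0.1 with dense end-grafting, near 0.15 weight equivalents. It is roughly 10 with adsorption over poly(L-arginine), while adsorption directly onto cationic liposomes offers no gain. These starting values derive from only one ovarian cancer line. Other grafts need measuring before budgeting, and lipid-anchored hyaluronan can increase uptake in CD44-rich liver cancer cells.

At equal dose and brightness, predict the signal as A + r(S − A), where A is autofluorescence and S is the total bare signal. Below saturation, multiply the dose by 1/r. Dense poly(L-glutamate) grafts thus call for about tenfold lipid.

To verify r, assay grafted particles at 1, 3, 10 and 20 times the bare control dose. Compare background-subtracted, brightness-corrected signals per dose within the linear range. Interpolate a dose with acceptable viability and wash background, or choose bare or layered particles if none suffices.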